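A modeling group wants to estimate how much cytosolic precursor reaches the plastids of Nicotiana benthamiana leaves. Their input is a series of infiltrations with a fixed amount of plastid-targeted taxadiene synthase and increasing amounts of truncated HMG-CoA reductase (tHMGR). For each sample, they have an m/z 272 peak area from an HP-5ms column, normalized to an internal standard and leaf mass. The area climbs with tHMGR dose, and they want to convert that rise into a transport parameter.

Start with what the detector adds together. At dose d, the normalized area is

A(d) = aT(d) + bU(d),

where T is taxadiene, U is any other compound giving that ion within the integration window, and a and b are response factors. The rise above zero dose is therefore

ΔA = aΔT + bΔU.

Reading ΔA as extra taxadiene requires ΔU = 0. Here that assumption fails, because tHMGR raises an unidentified leaf compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. The area can climb severalfold while ΔT is zero, and the model would then invent transport. Replication leaves bΔU intact, normalization only rescales it, and an empty vector never raises it.

The equations show what must be done.

1. Set T to zero by expressing each tHMGR dose without synthase. Include empty-vector and synthase-only leaves. A signal that grows without synthase reveals U.
2. Obtain information that distinguishes the terms. Scan m/z 30–300 and overlay U's additional ions, 218, 203, 175 and 147, on 272 and 122. Compare the leading edge with the tHMGR-only extract and a taxadiene reference.
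3. Do not simply subtract. That gives aT + b(U with synthase − U without synthase), which equals aT only if the synthase leaves U unchanged.
4. Remove U from the window physically. Change the oven program or column until pooled synthase-only and tHMGR-only extracts resolve, then rerun the series.
5. Confirm that the retained peak has taxadiene's full spectrum and vanishes without synthase. Calculate T = resolved area/a, obtaining a from a standard curve, and fit only those values.

If the peaks stay merged, the parameter is undetermined. If resolved taxadiene stays flat, these data give no evidence of increased transfer. That would fit a synthase supplied mainly by the plastid MEP pathway, although it would not exclude some exchange between compartments.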